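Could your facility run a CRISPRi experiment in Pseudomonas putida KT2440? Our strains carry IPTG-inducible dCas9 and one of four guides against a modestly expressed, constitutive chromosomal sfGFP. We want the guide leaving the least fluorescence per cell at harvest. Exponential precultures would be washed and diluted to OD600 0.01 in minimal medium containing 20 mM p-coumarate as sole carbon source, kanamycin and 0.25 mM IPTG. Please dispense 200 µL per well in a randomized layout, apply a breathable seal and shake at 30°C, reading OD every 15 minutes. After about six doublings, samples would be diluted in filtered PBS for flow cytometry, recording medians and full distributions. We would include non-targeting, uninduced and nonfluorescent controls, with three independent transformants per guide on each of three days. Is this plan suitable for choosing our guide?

Reading GFP as a measure of repression assumes that the cells and medium contribute little light of their own, and I should check that for a fluorescent pseudomonad growing on an aromatic substrate. KT2440 can secrete pyoverdine in minimal medium, which could distort bulk fluorescence. Here, however, cells are diluted in PBS and measured individually, and the usual 488 nm laser excites pyoverdine and p-coumarate poorly. The nonfluorescent control will show the remaining background. With a modest reporter, two strong guides might both reach that floor, but this would be a visible tie and either would serve.

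Next I wonder about sfGFP stability, since existing protein disappears mainly through division. Six doublings leave roughly 2% of the starting amount per cell, plus whatever is made while dCas9 accumulates. That could obscure small differences in transcriptional repression, but the stated goal is the least fluorescence at harvest, which is exactly what is measured. Leaky repression in the precultures would show up in the uninduced controls.

Growth on 20 mM p-coumarate may involve a lag, and its breakdown needs plenty of oxygen. Harvesting by doublings accommodates the lag, while an endpoint near OD600 0.64 should come before carbon exhaustion. Shaking under a breathable seal should support fluorophore maturation at that density, and any general shortfall would also affect the non-targeting control. A guide that slowed growth or changed cell size should be apparent from the OD curves and light scatter.

Induction habits borrowed from E. coli also deserve a thought, because P. putida lacks its lactose permease. IPTG nevertheless enters without it, and 0.25 mM is a reasonable dose shared by every guide. The full distributions would expose uneven induction or escaping subpopulations, and independent transformants guard against a defective clone deciding the ranking.

I would go ahead as planned. I am fairly confident that the risk of choosing a materially worse guide under these conditions is low.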